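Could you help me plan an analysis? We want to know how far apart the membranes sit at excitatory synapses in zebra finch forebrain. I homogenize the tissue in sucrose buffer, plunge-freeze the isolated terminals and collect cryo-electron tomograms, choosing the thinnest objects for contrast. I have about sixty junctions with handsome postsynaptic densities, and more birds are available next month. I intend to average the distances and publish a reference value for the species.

Two synaptic membranes can stay attached through isolation yet end up farther apart. Synaptosomes, which keep only an open patch of postsynaptic membrane, can have clefts about 30% too wide, however handsome the density. Synaptoneurosomes, whose postsynaptic compartment is sealed, tend to stay near intact spacing. Choosing thin objects probably favors the open kind, so I would proceed as follows.

1. Provisionally expect about 40 nm for open patches, 32 nm for sealed compartments and 31 nm for intact synapses.
2. Before taking any distances, trace every postsynaptic membrane through its volume and label it sealed, open or uncertain. Everything else depends on this.
3. Next month, spin each homogenate at 800 g for 10 minutes and freeze the supernatant, which holds both kinds. Image the bulkier sealed ones too, since they give you a control matched for age, buffer and imaging.
4. Give each class its own mean. A pooled value is roughly 32 + 8f nm, where f is the open fraction, so it partly reflects your choice of targets.
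5. Subtract sealed from open within each preparation, and see whether the difference repeats.
6. Compare the sealed class with intact finch synapses. If both isolated classes disagree with those, examine buffers, tissue source and measurement settings.
7. Base your reference value on intact synapses, or on sealed terminals that match them. Save the thin synaptosomes for receptor averaging.

The evidence is limited to rat excitatory synapses, with terminals frozen directly from low-salt sucrose containing EDTA. Birds, or purified terminals returned to saline, may behave differently, which step 5 will reveal. Trust the ordering more than the exact figures, and state your landmarks, because measuring between bilayer centers adds 4–5 nm to the gap between facing surfaces.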